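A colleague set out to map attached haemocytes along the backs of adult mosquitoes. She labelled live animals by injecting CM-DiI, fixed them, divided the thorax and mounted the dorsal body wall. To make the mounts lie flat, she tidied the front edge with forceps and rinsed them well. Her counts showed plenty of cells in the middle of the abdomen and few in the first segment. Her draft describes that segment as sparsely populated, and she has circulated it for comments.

The conclusion about the first segment is not yet supported. Dividing the thorax and tidying the edge both rupture flight muscle. Although CM-DiI is selective for haemocytes in an undamaged mosquito, ruptured fibres stain too, and cells next to them disappear into the fluorescence. A low count is thus what this preparation would give even if the segment were well populated. Fixation and washing are no guarantee against this, and further cleaning would tear more fibres.

She should repeat the anterior counts without cutting. After labelling, each mosquito should be cold-anaesthetised and gently restrained dorsal side up, with its wings out of the way. She can then promptly count through the cuticle within defined segment borders.

Dissecting those same animals afterwards and recounting would show what her original procedure loses: she should take intact minus dissected for each one and record any fresh muscle staining. The revised draft should acknowledge that deep cells and those under dark cuticle may still be missed. This concern gives her no reason to discard the mid-abdominal data.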